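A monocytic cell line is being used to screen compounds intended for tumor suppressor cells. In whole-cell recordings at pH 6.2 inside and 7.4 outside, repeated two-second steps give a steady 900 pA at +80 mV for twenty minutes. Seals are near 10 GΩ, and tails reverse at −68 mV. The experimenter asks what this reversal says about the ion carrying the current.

At reversal, proton current and leak cancel: gH(V − EH) + gL·V = 0. Hence V = EH·gH/(gH + gL).

When tiny cells yield under 100 pA, gL can rival gH and pull reversal toward zero. Identification then needs leak-corrected ramps, pH responses and a reference blocker.

Here gH is about 900 pA/150 mV, or 6 nS, while gL is 0.1 nS. The bias is only about 1 mV, so the usual reading holds. The measured −68 mV, against a predicted −71 mV, supports proton selectivity. Confirm at a second pH and continue with steps and tails.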